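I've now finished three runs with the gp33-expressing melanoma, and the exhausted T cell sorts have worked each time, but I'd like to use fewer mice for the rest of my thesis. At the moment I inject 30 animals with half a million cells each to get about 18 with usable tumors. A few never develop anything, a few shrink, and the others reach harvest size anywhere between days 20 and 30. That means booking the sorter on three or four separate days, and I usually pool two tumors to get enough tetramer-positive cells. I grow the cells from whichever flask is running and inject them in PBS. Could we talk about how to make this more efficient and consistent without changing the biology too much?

I'd start with a standardized cell bank and Matrigel, which should reduce variation while preserving the T cell response. Failed takes and uneven timing probably reflect cell preparation, while shrinkage suggests gp33-driven rejection.

1. Freeze a large, mycoplasma-free batch with confirmed gp33 expression. Thaw a vial per experiment, passage twice, and harvest at about 70% confluence.
2. Inject 100 µL of cold 50% growth factor reduced Matrigel at one consistent site, within 30 minutes of harvest, remixing between mice.
3. Pilot your current dose against one million cells, both in Matrigel, with five or six mice each. Compare take, tetramer yield and PD-1, TIM-3 and TCF1 profiles with your earlier runs.
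4. Book one or two fixed sort days and accept a size range, which also keeps the duration of antigen exposure comparable.
5. Enrich with CD8 or CD45 beads and check whether undigested tissue is costing you cells. Getting enough from one tumor could halve your mouse use.

At 85% usable tumors, about 21 mice would give you 18. Bilateral implants, if approved, could cut that further by letting you pool within a mouse, although they increase antigen load.

If regression persists, try one 200 µg intraperitoneal dose of depleting anti-CD8 at implantation. It lets tumors escape early rejection, and CD8 cells can return, infiltrate abundantly and express exhaustion markers by about three weeks. Their repertoire and phenotype may differ from your earlier sorts, so pilot it against isotype with the step 3 readouts, confirming that blood CD8 cells recover before tumors reach harvest size. Alternatively, rederive the line from a progressing tumor and recheck gp33 presentation. I'd avoid P14 transfer, since it changes the population you've been studying.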